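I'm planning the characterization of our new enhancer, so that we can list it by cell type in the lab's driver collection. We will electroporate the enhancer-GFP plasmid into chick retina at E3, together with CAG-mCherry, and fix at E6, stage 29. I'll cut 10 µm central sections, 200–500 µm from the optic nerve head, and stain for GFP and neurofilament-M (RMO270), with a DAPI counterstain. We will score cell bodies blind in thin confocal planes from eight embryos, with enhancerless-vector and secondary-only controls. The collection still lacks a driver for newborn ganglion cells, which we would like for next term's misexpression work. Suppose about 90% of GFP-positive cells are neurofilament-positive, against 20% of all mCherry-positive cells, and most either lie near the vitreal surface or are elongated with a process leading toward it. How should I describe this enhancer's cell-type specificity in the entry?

Going from 20% neurofilament-positive among electroporated cells to 90% among GFP cells would be a convincing enrichment. Plasmid is retained best by cells that stop dividing early, but mCherry shares that bias, so it is unlikely to explain the difference. Your controls cover vector background and nonspecific secondary staining, and scoring cell bodies in thin planes limits confusion with passing axons.

The uncertainty is which neurons RMO270 is showing you. It stains young ganglion cells well, but neurofilament-M is a structural protein that other differentiating retinal neurons can also express, including horizontal cells and possibly some amacrine cells. Those are being born in central chick retina between your electroporation and fixation, so they should be among the cells carrying plasmid.

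Position would normally help, but stage 29 is an awkward time for it. Newborn chick horizontal cells migrate toward the vitreal side, close to the ganglion cells, before returning outward to their final layer. Young amacrine cells also move inward. An elongated cell with a vitreally directed process, or a cell body near that surface, could therefore belong to any of these groups. In a 10 µm section you will rarely follow the process far enough to show that it is an axon heading for the optic nerve. The stain and the shape could thus agree even if the enhancer mainly marked horizontal cells.

GFP also persists after transcription stops, so its presence at E6 does not tell you whether the enhancer switched on in a newborn neuron or in its dividing parent. That matters for when your misexpression would begin.

I would enter it as “Preferentially labels neurofilament-M-positive early neurons in central chick retina at E6 after E3 electroporation; ganglion, horizontal and amacrine identities not yet resolved.” I would be confident in that wording, while ganglion specificity remains only plausible. Before relying on it next term, stain spare sections for GFP with Brn3a for ganglion cells and Prox1 for the horizontal cell alternative. If the GFP cells are largely Brn3a-positive and Prox1-negative, you can list it as a driver for young ganglion cells.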